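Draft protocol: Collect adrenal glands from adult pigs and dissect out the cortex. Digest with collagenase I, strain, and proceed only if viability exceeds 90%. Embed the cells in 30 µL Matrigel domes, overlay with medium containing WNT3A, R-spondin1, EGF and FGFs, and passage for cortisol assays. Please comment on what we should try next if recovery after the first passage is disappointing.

Comments: Overdigestion is the obvious suspect, but your viability threshold makes it an unlikely explanation.

I would look at the decision to trap mature, separated cells in a solid support. A dome selects for cells able to multiply into an organoid unaided. Those that divide sparingly and need to congregate are probably hampered by it.

Adult human adrenocortical cells grow adherently in Matrigel and are mostly lost at passaging, whereas in suspension they self-assemble and expand until about passage three. Pig cells may behave likewise, in which case you could wrongly blame the medium. The preference may not cross species, so test it directly.

1. Coat 24-well plates with 1.6% Pluronic F-127 in PBS for two hours at room temperature, and wash twice with PBS.
2. Divide one digest between domes and matrix-free coated wells, at about 30,000 cells each, in identical medium.
3. Feed every three days without discarding aggregates, and look for floating organoids within a week.
4. At passage, divide cells recovered by cells seeded. Adopt suspension if it gives better recovery and ACTH raises cortisol secretion.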